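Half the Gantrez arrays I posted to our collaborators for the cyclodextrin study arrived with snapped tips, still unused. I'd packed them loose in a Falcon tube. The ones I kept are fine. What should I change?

Fix each array in place so that nothing can touch its needles. Since yours are fine, the posted ones almost certainly broke by hitting the tube and each other.

Mount them needles up in a shallow rigid box, well spaced, with a few millimetres of clearance under the lid. A small piece of removable double-sided tape under each baseplate works, but check that you can lift one off without cracking it. If that face must stay clean for a drug reservoir, use snug foam cutouts that grip only the edges. Keep tissue and cotton wool away, as they snag tips.

Seal the box in a foil barrier pouch and surround it with about 5 cm of padding in a carton. Aim to preserve your usual storage humidity, because Gantrez softens when damp and can become brittle when overdried. Include desiccant only if you normally use it, and tape it down.

Before resending, pack two spares, shake the parcel, drop it several times from a metre and inspect them under a microscope. If tips still break with the arrays secure, look for lid contact or baseplate flexing.

Send extras and photographs taken before packing, and ask your collaborators to check the first batch's survivors under magnification, since small chips could affect insertion.

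Separately, if their reservoirs are mostly hydroxypropyl-β-cyclodextrin, have them inspect the needles and skin after a full wear period, since even sound Gantrez/PEG arrays can shed tips under these. If that happens with cyclodextrin but not with a glucose control, switch to PVA/PVP crosslinked with citric acid.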